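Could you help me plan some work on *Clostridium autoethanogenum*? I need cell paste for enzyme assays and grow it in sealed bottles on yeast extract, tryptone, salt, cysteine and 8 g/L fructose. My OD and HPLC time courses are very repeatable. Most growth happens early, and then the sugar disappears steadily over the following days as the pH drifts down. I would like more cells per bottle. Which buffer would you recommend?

Try iron before changing the buffer. Steady sugar use with little growth is how a trace metal shortage looks, and it can be perfectly repeatable. The close relative *C. ljungdahlii* is iron-limited in this kind of broth. At 5 g/L fructose, giving it 20 µM iron(II) should roughly halve batch time and raise biomass by more than half.

Inoculate bottles containing 0, 10, 20 and 40 µM added iron(II) sulfate from the same starter. For 20 µM, use 5.6 mg/L of the heptahydrate. I include 40 because demand is roughly 5 µmol per gram of fructose, although that figure is tentative and may not transfer to your species or sealed bottles. Include iron(II) chloride at a matching dose to rule out a sulfate effect.

Sample sugar and OD often, since CO₂ refixation makes gas readings harder to interpret. Choose the lowest dose at which consumption keeps speeding up until the fructose is finished. Should neither iron nor other individual nutrients help, investigate acidity and product inhibition.

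Keep your chosen dose for every enzyme preparation, because iron can alter the balance of acetate and ethanol.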